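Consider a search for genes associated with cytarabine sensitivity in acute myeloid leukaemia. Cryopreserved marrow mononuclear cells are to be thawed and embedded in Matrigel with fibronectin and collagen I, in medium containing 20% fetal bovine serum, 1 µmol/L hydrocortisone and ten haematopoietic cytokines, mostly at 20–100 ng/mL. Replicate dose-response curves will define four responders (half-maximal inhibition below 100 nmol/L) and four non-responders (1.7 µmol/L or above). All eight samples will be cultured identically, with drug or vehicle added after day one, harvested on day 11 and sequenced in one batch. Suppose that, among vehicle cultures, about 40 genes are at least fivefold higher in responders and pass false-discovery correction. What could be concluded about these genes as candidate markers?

Your comparison uses vehicle cultures, so the differences cannot come from cytarabine inducing genes or killing particular cells. The groups are also separated at least seventeenfold in sensitivity, with shared culture conditions and one sequencing batch.

The main thing I'd weigh is that eleven days in rich cytokines can change which cells predominate and how fast they divide. Cytarabine acts in S phase, so some genes may simply mark cultures that proliferate well or remain immature. That is plausible, but sensitivity was measured in the same system, so such genes would still be markers of response there. It limits claims about mechanism and fresh marrow.

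With four patients per group, some genes could also track a leukaemia subtype that happens to fall among the responders. Fivefold differences passing correction are unlikely to be mostly measurement noise, but they may not all generalise.

You can reasonably conclude that these roughly 40 genes are candidate markers of cytarabine sensitivity in this culture system, expressed without drug exposure. They are not yet shown to cause sensitivity or predict clinical response. I would check them against growth rate and blast content, then test them in uncultured diagnostic samples from independent patients with known outcomes.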